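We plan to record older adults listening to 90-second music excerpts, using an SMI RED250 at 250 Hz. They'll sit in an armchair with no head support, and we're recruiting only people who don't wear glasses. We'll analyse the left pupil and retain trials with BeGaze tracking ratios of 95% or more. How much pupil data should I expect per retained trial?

Spectacle reflections are the first thing most people would ask about, but your recruitment removes them.

I'd look at forecasting an amount of data from a rating with a built-in exemption. Once an automatic classifier calls a gap normal, such a rating stops seeing it, even if the gap is far too long to be what the classifier says.

Your cutoff seems to promise 85.5 seconds. Yet SMI's ratio exempts anything labelled a blink, apparently without a duration limit, so a listener settling back can produce a long, unpenalised dropout. Clean trials may fall short only by ordinary blinking time, while others could hold under a minute despite scoring 98%. The typical shortfall isn't established.

Get your forecast from a pilot. Count raw left-eye samples with positive diameters and no blink label, divide by 250, and take the median and minimum across trials. Plot coverage against the ratio, and inspect both eyes' traces where they disagree, since long or one-eyed gaps suggest tracking loss. Start by excluding trials with blinks over 5,000 ms, and add enough excerpts to cover those exclusions.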